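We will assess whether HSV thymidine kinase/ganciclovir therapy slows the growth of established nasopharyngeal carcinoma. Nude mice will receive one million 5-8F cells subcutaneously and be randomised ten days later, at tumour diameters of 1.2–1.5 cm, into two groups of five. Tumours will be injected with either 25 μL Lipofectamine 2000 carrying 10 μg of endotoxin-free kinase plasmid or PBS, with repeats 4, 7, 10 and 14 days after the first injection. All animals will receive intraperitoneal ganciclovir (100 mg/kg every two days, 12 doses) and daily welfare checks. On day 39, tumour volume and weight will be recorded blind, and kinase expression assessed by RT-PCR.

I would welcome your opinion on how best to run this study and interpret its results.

Both groups receive ganciclovir, so the comparison tests what the injected complexes add. Could Lipofectamine itself damage enough tumour to mimic therapy? A 1.2–1.5 cm tumour occupies roughly 1–2 mL, making each 25 μL dose only about 1–3% of its volume. Cationic lipid binds close to the needle track, so five doses should cause small patches of injury and inflammation that a growing tumour readily outpaces. Transfection is also local, but expressing cells keep activating ganciclovir and can pass it to neighbours. Carrier toxicity is therefore unlikely to explain substantial inhibition, although an empty-plasmid arm would be needed to measure its share.

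The practical change is to begin with smaller tumours or finish earlier, since controls starting this large will probably exceed humane limits before day 39. Finishing earlier preserves the low carrier-to-tumour ratio. Set stopping criteria and take blinded calliper measurements twice weekly.

With five mice per group, only a large effect will be clear. Markedly smaller tumours expressing the kinase would reasonably indicate that the therapy slows growth.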